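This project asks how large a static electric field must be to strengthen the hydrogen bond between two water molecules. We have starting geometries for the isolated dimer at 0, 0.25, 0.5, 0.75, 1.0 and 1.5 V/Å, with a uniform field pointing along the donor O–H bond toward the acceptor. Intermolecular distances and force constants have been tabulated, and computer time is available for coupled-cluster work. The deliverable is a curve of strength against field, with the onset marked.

Strength will be reported as binding energy against monomers in the same field, supported by the donor stretching shift. The tabulated quantities cannot locate the onset reliably. Contact length can plateau as binding rises, and a force constant describes the well's curvature rather than its depth.

1. We will optimize the dimer and calculate harmonic frequencies at CCSD/aug-cc-pVTZ for each field, disabling automatic reorientation and following one conformer. Unconverged points will be excluded.

2. We will optimize a water monomer in every field with its dipole aligned. This reference is essential, because a zero-field monomer would credit the hydrogen bond with stabilization that separate molecules also receive.

3. We will calculate CCSD(T) energies with triple- and quadruple-zeta basis sets, extrapolate the correlation energy as (64E₄ − 27E₃)/37, and add a converged Hartree–Fock energy.

4. We will plot D(F) = 2E_monomer(F) − E_dimer(F) and read the onset from this curve. Larger values mean stronger binding. The caption will state that D includes monomer deformation and reorientation costs.

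5. We will identify the donor O–H stretch from its displacements and plot Δν = ν(F) − ν(0), together with the O–H length and monomer shifts as a control. Bending modes will not serve as evidence, since their direction of shift varies between dimers.

6. We will plot Δν against D and trust D wherever they disagree. Qualitative agreement is expected above about 0.5 V/Å, but near that field a red shift can accompany marginally weaker binding.

To examine the mechanism, we will run symmetry-adapted perturbation theory with the field on. Its total will be checked against the coupled-cluster interaction energy of monomers frozen in their dimer geometries and orientations. Electrostatics should provide about half or more of the attraction, with induction gaining share and dispersion losing it.

The expected onset rests on coarse evidence, so we will add fields around our own. Conclusions will not be extended to liquid water.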